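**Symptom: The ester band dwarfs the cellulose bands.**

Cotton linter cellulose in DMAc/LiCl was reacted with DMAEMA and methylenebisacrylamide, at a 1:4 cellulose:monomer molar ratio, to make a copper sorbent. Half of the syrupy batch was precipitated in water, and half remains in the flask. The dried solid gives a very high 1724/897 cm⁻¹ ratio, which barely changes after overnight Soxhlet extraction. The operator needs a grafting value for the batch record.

**Likely cause:** Insoluble PDMAEMA microgel became enclosed in the precipitate. It resists extraction and may contribute most of the ester band.

**Remedy:** Use the half that has never touched water. Dilute it to five times its volume with DMAc/LiCl, spin at about 1,450 × g for 10 minutes, and filter the liquid through 10–16 µm sintered glass to remove the roughly 30 µm particles. Precipitate, wash and dry the dissolved material, then record its 1724/897 ratio as a relative index. Confirm that the washed pellet lacks cellulose's 897 cm⁻¹ band.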